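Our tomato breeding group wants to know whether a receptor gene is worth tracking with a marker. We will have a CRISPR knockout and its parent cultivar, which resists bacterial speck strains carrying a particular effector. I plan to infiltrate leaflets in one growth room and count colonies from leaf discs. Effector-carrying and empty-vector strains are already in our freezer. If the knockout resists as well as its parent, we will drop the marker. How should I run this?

A quick test in one room could label a useful gene dispensable when a backup is merely covering for it at that temperature. In Arabidopsis Col-0, an RPS4 knockout is as resistant as wild type to infiltrated DC3000(avrRps4) at 22°C, owing partly to SNC1. At 24°C it is fully susceptible, although wild type still resists. Findings differ among labs even there, and the shift is not established for tomato or other receptors. A temperature comparison is the first thing to try, and your own plants must settle it.

1. Choose your usual temperature and a warmer one at which the parent still resists. Find that setting with a pilot instead of borrowing the Arabidopsis values. Too much heat spoils the test, as Col-0 itself loses its resistance at 28°C.
2. Grow both genotypes at each setting, and keep them there during infection. Match plant age, humidity and light.
3. Infiltrate each genotype with each strain at your normal dose, using replicate plants. Count bacteria immediately to confirm equal delivery, and again at your usual sampling times.
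4. For each genotype and temperature, subtract the log count with the effector from the log count with empty vector. This is protection. The parent's protection minus the knockout's is the gene's contribution.
5. Repeat with the temperature settings swapped between chambers, so that a chamber's quirks cannot masquerade as a temperature effect.
6. Look at the parent first. If it lacks protection, cool down or fix the assay before judging the knockout.
7. Record cultivar and temperature with every result.

If the knockout stays fully protected at both settings, either a backup operates at both or the gene is uninvolved, and this assay gives no support for the marker. If it loses protection equally, keep the marker and use either setting. If it loses more when warm, measure the contribution there, report both results and keep the marker.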